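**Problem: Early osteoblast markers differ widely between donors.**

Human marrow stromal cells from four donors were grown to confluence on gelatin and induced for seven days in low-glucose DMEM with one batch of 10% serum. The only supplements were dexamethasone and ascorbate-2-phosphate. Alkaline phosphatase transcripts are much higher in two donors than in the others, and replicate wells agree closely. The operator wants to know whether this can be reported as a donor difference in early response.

**Action:** Keep the medium as it is, complete the normal qPCR checks, and report the result as variation between the donors' cultures.

Such differences need more caution when the medium contains β-glycerophosphate. Alkaline phosphatase releases phosphate from that compound, so exposure varies by donor, stage of differentiation and time since feeding. The released phosphate then alters osteoblast transcripts. In that setting, the remedy is to substitute about 3 mM sodium phosphate at pH 7.4 and screen any mineral by its calcium-to-phosphate ratio.

These cultures received only dexamethasone and ascorbate-2-phosphate. All had the same basal phosphate, about 1 mM, and the ascorbate derivative at its usual tens of micromolar can add very little. There is no large reservoir for the more active cells to cleave. No claim is being made about mineral either, so there is no deposit to assess.

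Proceed with the ordinary analysis:

1. Confirm that passage number, confluence at induction and harvest timing were comparable.
2. Check RNA integrity, primer efficiency, melt curves, and the no-template and no-reverse-transcriptase controls.
3. Verify that the reference genes are stable across donors and treatments.
4. Subtract the mean reference Ct from the target Ct to obtain ΔCt for each sample.
5. Subtract the ΔCt of the same donor's uninduced control to obtain ΔΔCt. With efficiencies near 100%, fold induction is 2^(−ΔΔCt). Show baseline expression too, since high expression and strong induction are different findings.
6. Plot each donor separately, treating replicate wells as technical replicates, and repeat from a second thaw.

Wide variation in alkaline phosphatase expression is normal among human donors. Describe it as an early marker difference, without inferring which cells would make better mineral.

If the work later extends to mineralization, revisit the phosphate source then. Direct supplementation has given mixed results across laboratories, so check spent-medium phosphate and deposit composition locally before relying on it.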